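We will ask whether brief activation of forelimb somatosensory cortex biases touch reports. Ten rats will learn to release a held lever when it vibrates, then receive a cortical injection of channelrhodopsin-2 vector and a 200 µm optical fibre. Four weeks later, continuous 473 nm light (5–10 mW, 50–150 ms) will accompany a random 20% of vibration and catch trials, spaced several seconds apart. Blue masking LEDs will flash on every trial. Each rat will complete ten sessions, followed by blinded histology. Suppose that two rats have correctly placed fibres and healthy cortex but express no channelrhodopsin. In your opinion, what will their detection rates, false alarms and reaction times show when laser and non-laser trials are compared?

Without channelrhodopsin, I need some other route by which the laser could reach behaviour, and heat is the first that comes to mind. Blue light is absorbed close to the fibre tip, and neuronal firing is sensitive to temperature. Illumination at these powers for many seconds can warm cortex by a degree or so and alter firing. Here, though, each pulse delivers only 0.25–1.5 mJ, and I would roughly estimate a local rise of a few tenths of a degree at most, fading quickly. With light on one trial in five and several seconds between trials, average power is below about 0.1 mW, so heat should not accumulate. To shift a trained detection response, I would expect to need substantially longer or stronger illumination.

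Could the rats see the laser? Light escaping at the connector or passing through tissue could become a cue, prompting releases on catch trials or speeding responses. But blue LEDs flash on every trial, so the rat would have to notice a small increment on a similar flash. Laser delivery is also equally likely on vibration and catch trials, so it says nothing about whether release will be rewarded, and ten sessions give no incentive to learn to use it. With the connector covered and the mask spanning the pulse, I think this is unlikely to matter.

I therefore expect both rats to show essentially the same detection rates, false alarm rates and reaction times on laser and non-laser trials, apart from sampling noise. Their sensitivity and response criterion should be unchanged. They would serve as useful, if few, light-only controls, supporting the reading that any bias in the expressing rats depends on channelrhodopsin activation.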